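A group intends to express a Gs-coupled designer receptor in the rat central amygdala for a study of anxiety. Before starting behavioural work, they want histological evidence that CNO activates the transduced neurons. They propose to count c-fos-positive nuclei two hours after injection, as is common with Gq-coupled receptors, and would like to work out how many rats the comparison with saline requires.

Begin with what produces a stained nucleus. Gs raises cyclic AMP, which activates protein kinase A, which phosphorylates CREB. An antibody to phosphorylated CREB (pCREB) reports that step. A c-fos signal further requires the Fos gene to be transcribed and enough protein to be present at fixation. If phosphorylated CREB needs help from other signals to drive Fos strongly, a working receptor could light up one stain and leave the other at baseline.

The stains do separate in mouse AgRP neurons. Two hours after 1 mg/kg intraperitoneal CNO, a Gs-DREADD raises pCREB without a detectable change in c-fos, even though it drives feeding for days. A Gq-DREADD does the reverse.

Now let p be the percentage of receptor-positive cells stained in one animal. Let D be the difference in mean p between CNO and saline groups, and s the standard deviation between animals within a group. With n animals per group, the standard error of D is s√(2/n). For 80% power at a two-sided 5% level, D must be about 2.8 standard errors, giving n ≈ 16s²/D². Small groups need an extra animal or two.

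As D approaches zero, n grows without limit. The choice of marker therefore matters most, and a D borrowed from Gq work can promise a difference that is not there. Rat amygdala need not follow mouse hypothalamus, so D must be measured locally:

1. Give about three receptor-expressing rats CNO and three saline, at the intended dose and interval. Keep them freely fed and handle them alike, since baseline matters: fasting alone raises pCREB in mouse AgRP neurons.

2. Stain adjacent sections for pCREB and c-fos beside known positive tissue, immunostaining the receptor's tag if it is dim.

3. Calculate p for every rat, then D and s for each marker.

4. Calculate n, rounding up generously because a small pilot estimates s loosely. Size the behavioural work on its own expected effect.

5. Include reporter-only rats given CNO in the full experiment.

The group should provisionally plan around pCREB, reject no rat or construct merely for lacking c-fos, and adopt c-fos only if the pilot shows that it reports activation.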